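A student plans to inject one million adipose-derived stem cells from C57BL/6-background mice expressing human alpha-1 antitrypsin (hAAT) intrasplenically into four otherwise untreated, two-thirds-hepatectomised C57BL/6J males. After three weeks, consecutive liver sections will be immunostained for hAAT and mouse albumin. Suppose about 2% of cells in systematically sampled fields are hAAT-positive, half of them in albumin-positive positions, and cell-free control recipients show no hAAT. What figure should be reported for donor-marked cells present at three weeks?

Start by following the cells. Some will stay in the spleen, some will leak out or die, and some will travel through the portal vein and lodge in the liver, where they may divide as it regenerates. Your sections sample only that last group and its descendants, against a growing host population. This doesn't undermine a frequency within the liver, but it prevents you from converting that frequency into survival of the injected million. With very roughly a hundred million or more cells in a mouse liver, 2% would imply a few million marked cells. That requires several divisions of the engrafted fraction, which is possible over three weeks.

Next, follow the marker. Because hAAT is secreted, host cells could take it up, and cell-free recipients cannot test for this because they have no source of the protein. However, secreted hAAT is diluted into the circulation and competes with abundant mouse antitrypsin, while internalised protein is largely degraded. Uptake would more likely give faint, widespread or sinusoidal staining than a distinct minority of strongly stained cells, so it is unlikely to explain most of a clear 2%. Conversely, donor cells that silence the transgene will be missed, which makes "donor-marked" the right description.

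Finally, consider the albumin comparison. A donor cell doesn't need to make albumin to count as present, so keeping only the overlapping half would discard valid cells. Consecutive sections may also place a small donor cell over a neighbouring host hepatocyte. That weakens any claim of differentiation but leaves the hAAT count unchanged.

I would report that about 2% of sampled liver cells were hAAT-positive at three weeks, with the values for all four mice and the negative control result. Report separately that about half of these, or 1% of sampled cells, lay in albumin-positive positions.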